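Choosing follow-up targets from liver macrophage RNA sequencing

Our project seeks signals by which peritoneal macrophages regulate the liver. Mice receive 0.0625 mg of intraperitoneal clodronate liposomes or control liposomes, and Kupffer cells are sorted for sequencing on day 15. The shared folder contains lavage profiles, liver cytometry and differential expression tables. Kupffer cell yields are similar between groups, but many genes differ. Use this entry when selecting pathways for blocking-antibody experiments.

These expression profiles come from whichever cells occupy the liver on sorting day. Injected liposomes reach it through lymph and blood, killing most original Kupffer cells even at this dose, and monocytes fill the vacancies. Equal yields can thus conceal different origins, which may generate differential expression without any cavity signal.

1. Before ranking genes, measure TIM4 within the whole F4/80-high, CD11b-intermediate gate. A lower positive fraction at equal abundance points to replacement.
2. Check the sorting gate, because requiring TIM4 would have excluded most recent arrivals.
3. Obtain liver, lavage and omentum from both groups at 24 hours to see the initial loss. Compare omental TIM4 within CD102 subsets, whose baseline levels differ. Evidence for omental depletion is only indirect.
4. Fate-map later cohorts, since recruits can become TIM4-positive.
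5. Return 100,000–200,000 purified congenic cavity macrophages on day eight and prioritize pathways that recover, because rescue links them to those cells. Check for donors in the omentum too.
6. Postpone antibody orders until then, as the current table describes depletion in several organs.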